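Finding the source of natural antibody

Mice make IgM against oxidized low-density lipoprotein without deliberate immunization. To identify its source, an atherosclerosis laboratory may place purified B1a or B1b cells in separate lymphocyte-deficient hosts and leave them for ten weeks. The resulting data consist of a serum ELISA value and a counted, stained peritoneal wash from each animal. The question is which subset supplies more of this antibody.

The analysis should rest on the cells each host finally contains. Over several weeks, a B1a graft can become a mixture of both subsets, whereas a B1b graft tends to stay mostly B1b. Group averages may therefore credit B1a cells with antibody made by CD5-negative cells. Dividing by total B cells leaves that error in place.

First identify B1 cells as CD19-positive, IgM-high, IgD-low, CD43-positive and CD23-negative. Only then divide them by CD5, using a staining control and wild-type cells to place the boundary. Multiply each subset's fraction of live cells by the live cell yield of the wash.

If the grafts kept their phenotype, compare the groups. Otherwise, plot lipoprotein-specific IgM against each subset count, calculate Spearman correlations, and inspect trends within each group. Antibody that follows one subset in both groups implicates that phenotype, unless total B1 number predicts it equally well.

Evidence for this drift is limited and varies among laboratories, and findings after immunization may not extend to natural antibody. Investigators should check the composition of their own hosts before favoring either subset.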